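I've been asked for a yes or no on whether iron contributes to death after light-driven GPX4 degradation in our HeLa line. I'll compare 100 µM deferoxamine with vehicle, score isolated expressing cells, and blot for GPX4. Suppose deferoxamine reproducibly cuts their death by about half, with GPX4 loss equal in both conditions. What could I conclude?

My first worry would be that the chelator had disabled the trigger, but equal GPX4 loss excludes that. I am also relying on an agent getting past a membrane, and shielding makes real activity look small or absent. Membrane-wrapped hepatitis E virus, for example, makes antibody-positive serum test negative.

Deferoxamine can likewise protect only neighbors, even after hours of pretreatment, probably because it barely enters triggered cells. Labs disagree about this, so a negative result would need checking with permeable 2,2′-bipyridyl at 100 µM.

But my supposed result is positive, in triggered cells with no neighbors to muddle the count. Poor entry might shrink that rescue, but cannot create it, and I haven't been asked for its maximum size. I'll run the comparison as planned and, given that outcome, report that it supports a contribution from iron.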